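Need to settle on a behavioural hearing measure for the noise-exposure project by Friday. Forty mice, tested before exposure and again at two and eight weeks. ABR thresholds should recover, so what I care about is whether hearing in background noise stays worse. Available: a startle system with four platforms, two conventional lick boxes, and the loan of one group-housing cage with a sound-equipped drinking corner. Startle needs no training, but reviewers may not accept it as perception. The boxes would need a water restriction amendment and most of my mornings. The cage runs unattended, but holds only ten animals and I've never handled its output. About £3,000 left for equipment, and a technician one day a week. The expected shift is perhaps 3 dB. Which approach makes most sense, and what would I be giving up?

I'd use the group cage, provided you can borrow it for about six months. It gives you a perceptual measure and enough trials to pursue 3 dB without taking your mornings.

Run four staggered cohorts of ten, each half exposed and half sham. Allow three to four weeks for training and baseline, then about a week per retest, including a refresher. Vary tone level across six or seven steps in fixed noise, around 60 dB SPL, and include a quiet condition to separate masking from forgetting. Twenty per group gives roughly 80% power if the SD of the change scores is just over 3 dB, so measure baseline twice in the first cohort before exposing anyone.

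You give up speed, control over trial timing and probably a few nonlearners. Spend the money on transponders and calibration, and the technician's day on cage upkeep. Before Friday, get a sample data file and analysis script from the owner, and check that your approval covers chipping and any air puffs. If the script scores every visit, mice darting in and out can inflate thresholds. Exclude any distinct peak of very brief visits with one duration cutoff for all stimuli, and report thresholds both ways, since some quick exits may be real avoidance.

If the loan is short or baselines don't repeat, use the lick boxes with fewer mice, submitting the amendment now as insurance. Prepulse inhibition in noise wins only if all forty must run together, since exposure can alter startle itself and you'd have to soften the perceptual claim.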